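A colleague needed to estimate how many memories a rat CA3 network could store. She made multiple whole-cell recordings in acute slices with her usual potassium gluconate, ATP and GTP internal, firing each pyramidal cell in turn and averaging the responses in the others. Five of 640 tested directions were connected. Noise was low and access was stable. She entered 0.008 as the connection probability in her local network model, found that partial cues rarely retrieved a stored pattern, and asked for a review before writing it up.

Most people would first check recording quality and then accept 5/640 as the connection probability. However, whole-cell recording can itself mask CA3 connections, possibly because approaching pipettes spill ATP and GTP that suppress transmission. This would happen before recording begins, so stable traces cannot exclude it. Clean recordings can yield 1% or less where nucleotide-free pipettes or voltage imaging find 4–5%. Her retrieval failure could come from that gap, and she should test for it as follows.

1. Interleave her usual internal with an ATP/GTP-free version in separate slices, matching age, temperature, subregion and cell spacing. Collect roughly 500 directions per condition. Limit pressure and repeated approaches, and monitor rundown without nucleotides.
2. Divide connections by tested directions for each solution, then take the nucleotide-free to standard ratio. Obtain intervals by resampling whole animals. A ratio clearly above one indicates masking.
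3. Fill and trace the cells. Frequent axon-to-dendrite contacts in apparently unconnected pairs argue against severed axons, although not every contact is a synapse.
4. If possible, image a sparse, soma-targeted voltage indicator at 1 kHz at room temperature. Use only cells with at least ten spontaneous spikes as sources and targets. Average each target around the source's spikes and normalise to the target's own spike height.
5. Accept responses that start within about 2 ms, rise quickly and decay slowly. Remove noisy directions and those with optical cross-talk, common within 50 µm, from numerator and denominator. Confirm that responses are absent in unconnected neighbours and vanish under AMPA receptor blockade. Expect to miss weak connections.

Meanwhile, she should report 0.8% as a detection rate and state her internal. She should rerun the model at 0.05 per ordered pair, probably still an underestimate, and vary it from 0.01 to 0.15. The evidence for masking is thin and its mechanism unproven, so her own comparison matters more than any borrowed correction factor.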